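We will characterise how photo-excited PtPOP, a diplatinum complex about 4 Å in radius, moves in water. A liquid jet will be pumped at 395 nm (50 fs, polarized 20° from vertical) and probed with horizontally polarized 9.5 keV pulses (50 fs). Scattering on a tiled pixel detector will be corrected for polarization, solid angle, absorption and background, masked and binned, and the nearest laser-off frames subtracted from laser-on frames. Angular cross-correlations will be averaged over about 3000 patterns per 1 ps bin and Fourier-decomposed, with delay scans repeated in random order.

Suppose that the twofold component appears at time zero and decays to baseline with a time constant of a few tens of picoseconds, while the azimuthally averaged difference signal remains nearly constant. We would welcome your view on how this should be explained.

Angular cross-correlation was developed largely for samples in which a few particles or local domains make each pattern anisotropic. A solution containing very many randomly oriented molecules lacks that property, but the polarized pump supplies it by preferentially exciting molecules whose Pt–Pt axes lie along the field. The bond contracts on excitation, giving a reproducible twofold difference pattern.

Residual X-ray polarization or uneven detector response could also produce twofold structure. However, additive errors cancel against neighbouring laser-off frames, and multiplicative errors would follow the isotropic difference signal, which stays nearly constant. Neither would decay to baseline in scans taken in random order. Pump-induced alignment of water relaxes within a few picoseconds at most, so it could affect only the earliest bins.

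The timescale can be checked against the Stokes–Einstein–Debye relation, τ = ηV/kT. A 4 Å sphere in room-temperature water gives roughly 60 ps. Because a correlation of the difference pattern with itself is quadratic in the anisotropy, its twofold coefficient decays twice as fast, in roughly 30 ps. Either figure is compatible with the observation.

The decay is therefore best explained by rotational diffusion of the photoselected excited molecules. Their orientations randomise while they remain in the contracted, microsecond-lived triplet state, so the anisotropy vanishes and the azimuthal average persists. The rotational correlation time, 1/(6D), equals the fitted constant if the square-root amplitude was fitted, or twice that constant if the correlation coefficient itself was fitted.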